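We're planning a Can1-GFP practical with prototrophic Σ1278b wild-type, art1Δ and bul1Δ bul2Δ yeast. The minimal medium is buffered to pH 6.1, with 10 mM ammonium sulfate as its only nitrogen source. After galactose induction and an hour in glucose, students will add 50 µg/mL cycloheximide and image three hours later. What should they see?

A knockout scored only by where cargo ends up can look normal if a detour is open. Golgi export does so without the sorting factor AP-1, as cargo slips out through tubules instead. For Can1, something comparable but unexplained occurs on proline, where cycloheximide drives internalisation without either Art1 or Bul1/2.

Your cells, however, grow on ammonium, with no arginine, lysine or histidine to engage Art1. Under those conditions, removing Bul1/2 essentially abolishes the response, so nothing is covering for them.

Run it as written. Students should see fluorescence move inward in wild-type and art1Δ cells and stay at the surface in bul1Δ bul2Δ cells, and can conclude that this response requires Bul1/2.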